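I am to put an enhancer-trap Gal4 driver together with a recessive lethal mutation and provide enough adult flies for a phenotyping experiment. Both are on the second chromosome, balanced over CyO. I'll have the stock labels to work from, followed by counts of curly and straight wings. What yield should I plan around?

I'm tempted to write down one third, but that requires the two chromosomes to complement. A driver is an insertion, and its label may say nothing about the gene it occupies. The example to remember is 109-30-Gal4, which sits in *sickie* and fails to complement the lethal sick^NP0608. That failure is only briefly documented, but the yield to plan on there is about zero. I can't assume either outcome for my pair.

First I'll look up the host gene and ask whether the mutant chromosome affects it. If the site is unknown, splinkerette PCR can map it. I would cut genomic DNA with BstYI, ligate adaptors, amplify in two rounds and sequence the product.

Most importantly, I'll run a small cross and score enough adults, n, to make (2/3)^n small. That is my chance of missing a fully viable straight-winged class. I'll also inspect those flies and check their fertility.

About a third means the usual yield. Clearly fewer, if healthy, means sizing from the observed fraction. With none, I'll change the design. The large cross waits for that count.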